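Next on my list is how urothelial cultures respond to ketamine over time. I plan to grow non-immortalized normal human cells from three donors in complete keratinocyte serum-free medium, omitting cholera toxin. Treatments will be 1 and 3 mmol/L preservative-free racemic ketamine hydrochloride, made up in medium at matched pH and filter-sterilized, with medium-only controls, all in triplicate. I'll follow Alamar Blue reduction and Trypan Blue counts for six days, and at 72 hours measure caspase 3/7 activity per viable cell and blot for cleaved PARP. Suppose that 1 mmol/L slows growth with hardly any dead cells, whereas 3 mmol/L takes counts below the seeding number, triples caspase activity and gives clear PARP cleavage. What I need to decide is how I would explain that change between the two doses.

On dosing, a cell first meets a small osmotic step. Ketamine hydrochloride at 3 mmol/L adds about 6 mOsm/kg to medium of roughly 300, a 2% change that volume regulation readily handles. Osmotic apoptosis generally needs increases of the order of 100 mOsm/kg or more, so this cannot plausibly separate the doses. With pH matched, uncharged ketamine then enters within minutes, and exposure continues for days.

By 72 hours, some cells will have died, so dividing caspase activity by viable cells could exaggerate the increase. However, PARP cleavage independently shows caspase action, and counts below the seeding number show net loss, which arrest alone cannot produce. At 1 mmol/L, the scarcity of dead cells fits slower proliferation.

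The best explanation is a concentration-dependent shift from growth inhibition to cell death involving apoptosis, with the threshold between 1 and 3 mmol/L. At the lower dose, cells tolerate the stress but divide more slowly, whereas at the higher dose it exceeds their capacity to cope and executioner caspases are activated. Mitochondrial stress is a plausible route, although these assays do not identify the trigger. Both doses far exceed those needed for NMDA receptor blockade, so that is unlikely to explain the shift.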